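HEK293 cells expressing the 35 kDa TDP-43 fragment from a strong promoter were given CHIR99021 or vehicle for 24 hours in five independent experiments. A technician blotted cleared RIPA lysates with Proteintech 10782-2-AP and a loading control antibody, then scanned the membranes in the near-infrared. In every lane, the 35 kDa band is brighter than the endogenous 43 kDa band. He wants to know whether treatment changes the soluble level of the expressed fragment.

**1. When can this antibody give a misleading answer, and does that apply here?**
It can miss the scarce endogenous fragment while still detecting full-length TDP-43, which can conceal a large decrease. Abcam ab57105 is the better starting point in that setting, though laboratories disagree and a comparison on one's own lysate is advisable. Here the fragment is overexpressed and outshines the full-length band in every lane. Detection is plainly adequate, so he should use the blots he has.

**2. How should he calculate the effect?**
He should confirm in the raw scans that the bands are unsaturated and do not bleed into each other. He then subtracts local background, divides the fragment signal by the loading control, and expresses each treated sample relative to its matching vehicle. The five experiments provide five fold changes to summarise with a confidence interval.

**3. What would a value near one mean?**
With a narrow interval, it would mean that treatment has little effect on the soluble level of the expressed fragment. He can accept that reading because the band was readily measurable in both conditions.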